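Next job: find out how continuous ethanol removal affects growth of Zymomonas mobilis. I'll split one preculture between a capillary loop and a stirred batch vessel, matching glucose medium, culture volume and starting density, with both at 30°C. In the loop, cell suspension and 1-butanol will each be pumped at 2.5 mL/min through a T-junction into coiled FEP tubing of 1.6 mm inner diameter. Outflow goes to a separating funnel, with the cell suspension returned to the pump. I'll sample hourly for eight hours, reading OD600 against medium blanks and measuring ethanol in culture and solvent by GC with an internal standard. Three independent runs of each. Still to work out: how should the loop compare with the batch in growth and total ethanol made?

Let's follow the ethanol. The cells make it from glucose, it enters the medium, and at the T-junction it starts crossing into the butanol slugs. The hope is that removing it relieves inhibition. But the same efficient contact carries butanol into the culture. Water dissolves roughly 70 g/L of 1-butanol, whereas something like 10 to 20 g/L severely inhibits Zymomonas by disrupting its membranes. With equal flows, we have ample solvent to approach saturation, probably within a pass or a few. The funnel removes droplets but returns dissolved butanol with the cells, so we exceed their tolerance several times over. For a 100 mL culture, one volume passes through in just 40 minutes.

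Next we follow the ethanol into the funnel. Could mutual solubility prevent separation? We should still have two layers at these modest ethanol levels, but butanol takes up roughly 20% water by weight, so their volumes will shift. We need each GC concentration multiplied by the actual phase volume, which an internal standard does not supply. Droplets and cells caught at the interface can also distort OD600, so a cloudy sample need not mean growth. These effects complicate the measurements but are small beside the toxicity.

We should therefore expect the loop to grow little, stop early and make much less total ethanol than the batch, even counting both phases. Most of its ethanol will be carried over from the preculture or made before butanol builds up, while the batch should ferment normally. To test ethanol removal itself, we should switch to a poorly water-soluble, biocompatible extractant such as oleyl alcohol, check growth in solvent-saturated medium, and include a solvent-free loop. We also need enough glucose and biomass for the batch to reach inhibitory ethanol levels, or there will be little inhibition to relieve within eight hours.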